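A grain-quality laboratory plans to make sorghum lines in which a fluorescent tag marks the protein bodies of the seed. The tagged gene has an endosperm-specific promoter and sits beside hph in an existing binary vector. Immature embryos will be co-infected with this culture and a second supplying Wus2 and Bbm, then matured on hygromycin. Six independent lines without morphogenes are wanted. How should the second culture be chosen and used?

The obvious concern is that the tagged protein might hinder regeneration, but its promoter confines it to endosperm, which plays no part in these cultures. More significant is the division of labour, in which one group of cells manufactures a regulator and another must respond. Under such a division, production has to cover the surrounding cells, and a level established for action within a single cell is no safe guide.

The regulator in this case is WUS, and the responders are cells holding only the tagged gene. A worker copying a single-vector protocol would probably select Axig1:Wus2. That weak cassette is sufficient when its own cell regenerates, yet it can yield no trait-bearing plants from a two-culture infection. Too little WUS is the probable explanation, although the evidence is thin. The laboratory would lose its embryos without obtaining any grain to examine.

The second culture should accordingly carry Wus2 under a strong promoter, so that it can act on neighbouring cells. The working choice is maize PLTP, driving both Wus2 and Bbm. Both suspensions are set to OD550 0.7, and one part morphogene culture is mixed with nine parts trait culture. At a provisional 10% yield of independent, morphogene-free events, six lines require 60 embryos, doubled to 120 for safety. Regenerants are screened by PCR, and the 30–50% of trait-positive plants expected to carry morphogenes are discarded.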